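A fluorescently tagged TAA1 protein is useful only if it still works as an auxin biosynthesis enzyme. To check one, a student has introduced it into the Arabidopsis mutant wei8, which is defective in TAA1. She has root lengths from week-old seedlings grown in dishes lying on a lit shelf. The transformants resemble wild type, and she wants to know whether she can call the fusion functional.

Root appearance reflects both genotype and growth conditions. On horizontal, lit plates, wei8 itself looks nearly normal, so working and broken fusions predict similar roots. It follows that testing rescue requires conditions where wei8 fails.

Grow transformants, wei8 and wild type vertically for three days in darkness, then four in continuous light. Untransformed wei8 should develop the disturbed gravitropism and degenerating meristems usually associated with wei8 tar2. Evidence for this enhancement is limited, so verify it in your controls. Only then do downward roots with intact tips demonstrate rescue.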